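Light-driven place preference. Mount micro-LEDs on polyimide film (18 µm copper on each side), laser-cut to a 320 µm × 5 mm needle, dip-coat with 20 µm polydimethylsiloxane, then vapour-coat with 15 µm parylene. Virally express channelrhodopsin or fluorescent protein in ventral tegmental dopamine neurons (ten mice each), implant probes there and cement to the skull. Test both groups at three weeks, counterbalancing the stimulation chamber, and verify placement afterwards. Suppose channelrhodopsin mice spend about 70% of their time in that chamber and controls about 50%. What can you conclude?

I start from the fact that this assay was developed with silica fibres, which are stiff enough to reach a deep target, carry no current and leave the hot light source outside the head. Does a coated film do well enough on those counts?

Bare polyimide could buckle or wander on its way to the ventral tegmental area, roughly 4.5 mm down. Here, though, it has copper on both faces, where metal adds most bending stiffness, and copper is some forty times stiffer than polyimide. I would expect this short laminate to enter brain through opened dura, and the placement check will expose any misses.

Next I wonder about insulation, since exposed copper corrodes, is toxic and could leak current. Silicone alone is permeable to water, but 15 µm of conformal parylene is a substantial barrier. I might worry over many months, whereas three weeks is a modest demand. Leakage would also affect both groups, so it could hardly create a preference confined to channelrhodopsin mice.

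Finally, the diode releases heat inside the brain. The drive settings aren't given, but the brief pulses normally used for channelrhodopsin need only a few milliwatts on average, and the copper spreads that heat, so I would estimate warming of roughly a degree or less. To explain the result, heat or visible glow would have to attract mice by itself. Controls with the same implant and illumination sit at 50%, which argues directly against that.

I therefore read the result at face value. With placement and expression confirmed, 70% against 50% shows that channelrhodopsin-mediated activation of ventral tegmental dopamine neurons is sufficient to produce place preference, and that these probes deliver enough light to drive it at three weeks.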